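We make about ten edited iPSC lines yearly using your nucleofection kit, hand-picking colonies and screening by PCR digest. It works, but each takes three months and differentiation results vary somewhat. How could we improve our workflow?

The biggest gain is probably from screening pools before you pick, then confirming clonality and quality before you differentiate. Eight to ten weeks is a reasonable target, though the details depend on whether you make knockouts or knock-ins.

1. Test two or three guides per target as Cas9 RNPs, if you aren't already using RNPs. Sequence the pools after three days and clone only the best, since efficiency determines how many colonies you need. For point mutations, cut within about 10 bases of the change and include a silent blocking mutation in the donor.
2. Start from one banked, karyotyped, low-passage parental stock that differentiates well. Nucleofect actively growing cells and recover them with 10 µM Y-27632 or the CEPT cocktail.
3. Seed single cells into 96-well plates with a cloning supplement, and image them early to document their origin. Hand-picked colonies can be mixed, which may contribute to variability. Gentle sorting or dispensing is quickest, but limiting dilution works, and at ten lines a year I'd borrow an instrument before buying one.
4. Replace the digest with barcoded amplicon sequencing, which reveals both alleles and mixed clones. Sanger sequencing is better for small batches or when turnaround matters. Split each plate, genotyping one copy and freezing the other, to avoid expanding rejects.
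5. Check finalists for mycoplasma, pluripotency markers and copy number changes, particularly 20q11.21 gain, which can impair differentiation and escapes routine karyotyping. Check apparent homozygotes for large deletions or loss of heterozygosity too.
6. Keep three edited clones and two or three unedited clones from the same process. Differentiate them side by side with matched passage, seeding density and reagent lots.

To locate the variability, run the same few clones through three independent differentiations. If the same clone always lags, investigate or replace it. If they all move together, work on the protocol, starting with density and reagent lots.

I'd introduce pool screening and amplicon sequencing on the next line, then batch projects in twos or threes to share the handling.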